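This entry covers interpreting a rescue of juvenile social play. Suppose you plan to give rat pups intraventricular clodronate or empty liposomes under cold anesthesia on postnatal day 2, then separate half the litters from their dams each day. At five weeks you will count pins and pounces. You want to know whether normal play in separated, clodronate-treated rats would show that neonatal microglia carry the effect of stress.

A quick reading would credit separation alone for a loss of play seen only in rats that were also chilled, injected and exposed to liposomes. At this age the empty vehicle itself alters microglia, leaving a smaller amoeboid fraction in the frontal cortex of Sprague-Dawley pups 24 hours later. It could act as a second challenge, though that is conjecture and its relevance to play is unknown.

1. Compare saline with empty liposomes one day after injection. Record the percentage of cells without branches, since mean branching hides the difference.
2. Most importantly, run the play experiment with no injection, saline, empty liposomes and clodronate under each rearing condition. Provide enough litters to test the interaction between rearing and treatment.
3. Compare the separation effects. A clearly greater loss of play with empty liposomes than with saline calls for liposome-free depletion. Similar losses mean liposomes aren't required, but leave the procedure in question.

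Report that stress by itself reduces play only if the uninjected rats also play less after separation.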